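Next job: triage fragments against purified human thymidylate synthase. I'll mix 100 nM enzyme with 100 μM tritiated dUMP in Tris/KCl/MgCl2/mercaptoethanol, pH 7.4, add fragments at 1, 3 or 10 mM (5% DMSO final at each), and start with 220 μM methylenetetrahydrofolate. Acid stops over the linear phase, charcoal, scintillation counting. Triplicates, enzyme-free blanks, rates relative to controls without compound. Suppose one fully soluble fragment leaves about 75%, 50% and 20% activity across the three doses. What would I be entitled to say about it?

Let's compare the numbers with simple inhibition, where the remaining activity is 1/(1 + concentration/IC50). An IC50 of 3 mM predicts 75%, 50% and 23% at our three doses, which is very close to what we have.

Could the solvent be responsible? At 5%, DMSO might slow the enzyme somewhat, but it is the same at every dose, so it cannot produce a fall from 75% to 20%. With the same 5% in the compound-free controls, its effect divides out. Even unmatched controls would shift the potency estimate without erasing the dose dependence.

Could the fragment be altering the readout? We count tritium released into water after charcoal removes unreacted dUMP. If the fragment crowded dUMP off the charcoal, counts would rise and hide inhibition. Quenching would lower them, but we would need to lose about 80% of the counts after charcoal treatment and dilution into scintillant. That is unlikely for an ordinary fragment and would be obvious in the counter's quench indicator.

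We should also consider nonspecific inhibition at millimolar concentrations. Solubility does not strictly exclude aggregation or denaturation, but those often give steep curves, and this gradual response gives us no particular reason to suspect them.

We can call this a weak, concentration-dependent inhibitor of human thymidylate synthase, with an apparent IC50 of roughly 3 mM under these assay conditions, and a reasonable fragment hit to carry forward. Three doses do not give us a binding site, mechanism or Ki. Both substrates are well above their usual Km values, so a fragment competing with either could bind considerably more tightly than the IC50 suggests. Varying dUMP and folate separately, alongside a direct binding measurement, would be the next step.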